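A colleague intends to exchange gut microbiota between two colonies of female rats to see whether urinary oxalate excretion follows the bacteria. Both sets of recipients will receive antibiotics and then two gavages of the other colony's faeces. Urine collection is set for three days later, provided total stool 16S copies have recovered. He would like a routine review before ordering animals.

The plan needs evidence that each swap takes. Recovered load cannot supply it, because regrowing native bacteria also raise the count.

The warning comes from mice. In antibiotic-treated Jackson females, load is back within a day of gavage, but stool resembles Taconic donors' only after about a week, compared with a day of co-housing. Direction matters too: Envigo microbiota establishes in Jackson mice by gavage, while the opposite transfer fails. If one rat arm failed similarly, unchanged oxalate could be misread as a host trait.

Mouse timings cannot simply be assigned to rats. He should follow a few recipients in each direction for four weeks, using his intended method and housing and sampling on the urine collection day. Stool 16S sequencing should compare donor-specific and native variants with untreated rats from both colonies. If day three is essential, housing with compatible donors is worth trying under the same check, without presuming that it overcomes a resistant direction.

I recommend ordering only the pilot animals now and setting the collection date from their composition data.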